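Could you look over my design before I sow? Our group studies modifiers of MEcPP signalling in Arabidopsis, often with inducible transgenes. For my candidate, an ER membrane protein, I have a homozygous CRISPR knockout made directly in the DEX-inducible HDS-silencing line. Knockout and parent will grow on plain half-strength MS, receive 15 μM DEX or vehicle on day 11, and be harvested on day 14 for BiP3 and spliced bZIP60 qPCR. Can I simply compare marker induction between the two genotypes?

Yes, compare them directly. Extra inducer controls become necessary in this background when a candidate is switched on with estradiol, since that pretreatment dampens both of your markers even in the parent. Your candidate is disabled by a stable mutation, and your seedlings never meet estradiol, so there is no estradiol effect to subtract.

Keep your four groups: parent and knockout, each with DEX or vehicle. Grow them at the same time, mix their shelf positions, and treat separate plates as biological replicates. Make your usual checks that HDS protein falls and MEcPP accumulates comparably in the two genotypes.

For every sample, calculate Ct(reference) − Ct(marker). The DEX mean minus the vehicle mean gives each genotype's log2 induction. Compare those inductions through the genotype × DEX term of a two-way ANOVA, and report the difference with its confidence interval. Weaker induction in the knockout would indicate that your protein supports the response, and stronger induction that it restrains it. Go ahead and sow the experiment as you designed it.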